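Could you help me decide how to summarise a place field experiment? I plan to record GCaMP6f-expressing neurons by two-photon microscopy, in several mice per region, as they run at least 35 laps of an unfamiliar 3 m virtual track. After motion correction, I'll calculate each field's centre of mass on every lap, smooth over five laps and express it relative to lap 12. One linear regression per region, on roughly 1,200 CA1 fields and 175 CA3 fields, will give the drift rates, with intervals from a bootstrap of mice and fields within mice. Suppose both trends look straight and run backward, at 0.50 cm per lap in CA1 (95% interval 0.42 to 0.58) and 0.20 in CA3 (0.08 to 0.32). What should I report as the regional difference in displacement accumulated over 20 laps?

Let's start with what the slopes measure. Each gives the average movement of a field per lap, and because both trends are straight, we can multiply by the number of laps elapsed. Over 20 laps, that gives 10 cm backward in CA1 and 4 cm backward in CA3.

Before subtracting, we should ask whether having only 175 CA3 fields could produce the gap by chance. A smaller sample makes a slope less precise without systematically flattening it, and that imprecision already appears in the wider CA3 interval, which also allows for fields sharing a mouse. Treating the regions as independent, we combine the interval half-widths of 0.08 and 0.12 in quadrature and get roughly 0.14 cm per lap. The difference of 0.30 is about four standard errors from zero, so chance is an unlikely explanation.

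We might also wonder whether the processing changes the rates. Subtracting the position on lap 12 moves each field's zero without changing its slope, and a five-lap average of a straight line has the same slope, apart from small effects at the ends. Smoothing does correlate neighbouring laps, but resampling whole fields carries that correlation into the intervals.

So we can report that CA1 fields accumulate about 6 cm more backward displacement than CA3 fields over 20 laps, 10 cm against 4 cm, with an approximate 95% interval of 3 to 9 cm for the difference. For the final interval, we take the difference between the slopes in each bootstrap draw, multiply by 20 and read off the 2.5th and 97.5th percentiles.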